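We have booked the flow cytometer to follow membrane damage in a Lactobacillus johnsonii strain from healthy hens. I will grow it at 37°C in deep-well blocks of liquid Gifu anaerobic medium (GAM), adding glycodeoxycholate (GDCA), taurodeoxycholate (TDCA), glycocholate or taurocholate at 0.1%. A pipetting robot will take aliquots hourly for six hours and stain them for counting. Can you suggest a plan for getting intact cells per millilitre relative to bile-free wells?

Halve the GDCA to 0.05% before you program anything. At 0.1%, it can slowly set GAM cultures into a gel. Your robot could then aspirate short or unrepresentative volumes, and you might mistake missing events for lost cells. Cytometry depends on sound sampling just as OD600 and plating do.

Keep both cholates and TDCA at 0.1%. Although TDCA is also built on deoxycholate, it remains practical at that level.

Next, run a six-hour practice block containing every condition, with and without bacteria. Tilt it and pipette by hand each hour. The gelling is poorly documented, so this is how you confirm 0.05% for your strain and batch. Reduce and retest any dose that thickens, and exclude its counts.

In the real run, calculate 100 × intact cells per mL in treated wells / intact cells per mL in time-matched controls. Confirm killing with colony counts. Add wells at about 1 mM of each salt if you want to rank them, and use MRS agar for growth tests at 0.1% GDCA or above.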